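A microbiologist might assume that an unchanged biofilm reading means unchanged biofilm. However, the assay dissolves stain from both the well's floor and a ring at the air surface, and a thick ring can mask a strong response below. Totals conceal changes that their parts do not share.

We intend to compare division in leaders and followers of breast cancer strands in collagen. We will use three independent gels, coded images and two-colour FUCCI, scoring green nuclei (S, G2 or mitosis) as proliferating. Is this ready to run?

The score merges distinguishable groups, so a trend in one can be muted or offset by another.

| Biofilm | Strand |
|---|---|
| Total stain | Green fraction |
| Responsive floor | G2 and mitotic cells |
| Masking ring | S cells |

The match is imperfect, because S cells may actively slope the opposite way. Either way, an excess of leader divisions could be missed, so the plan needs amending.

Remember that strand cells can copy their DNA behind and shift forward in G2. Leaders can thus divide most often despite the lowest EdU uptake. The evidence across laboratories is mixed, so check your line. Score S by EdU, mitosis by phospho-histone H3, and G2 by cytoplasmic cyclin B1 without phospho-histone H3. Look for a higher G2/S ratio near the tip, and confirm any excess of divisions by live imaging.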